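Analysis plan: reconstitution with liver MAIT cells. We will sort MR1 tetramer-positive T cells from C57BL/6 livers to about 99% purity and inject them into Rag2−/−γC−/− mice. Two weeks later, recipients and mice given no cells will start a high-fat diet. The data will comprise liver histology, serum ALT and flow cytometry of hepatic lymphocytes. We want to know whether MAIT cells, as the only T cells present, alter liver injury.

The usual analysis takes sort purity as graft purity, which ignores growth in the host. With lung MAIT grafts, conventional T cells rise from below 1% to nearly a tenth in two weeks, so an effect could belong to either population.

Recipients will therefore receive 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on day 2 and again on day 5 or 6, with no further doses. In lung-derived grafts, this makes conventional T cells undetectable and changes eventual MAIT frequency little. CD4+, CD8+ and double-negative MAIT cells are all present afterwards.

Because our cells come from liver, a pilot will divide one sort between treated and untreated hosts. At two weeks we will count tetramer-negative T cells and each MAIT subset. We will compare absolute numbers, since percentages could conceal a loss. The diet experiment will include mice given antibodies without cells.

Remaining contaminants will call for better sorting or depletion, and any subset reduction will be reported. Once the graft is clean, we will compare treated recipients with antibody-only mice and analyse all three subsets.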